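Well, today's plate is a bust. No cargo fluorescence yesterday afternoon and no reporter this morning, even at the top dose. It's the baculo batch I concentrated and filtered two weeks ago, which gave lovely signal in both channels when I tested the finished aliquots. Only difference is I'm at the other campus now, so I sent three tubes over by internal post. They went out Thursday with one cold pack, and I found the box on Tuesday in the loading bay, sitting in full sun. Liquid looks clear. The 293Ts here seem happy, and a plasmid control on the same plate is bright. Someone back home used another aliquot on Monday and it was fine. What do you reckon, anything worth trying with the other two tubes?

The virus almost certainly cooked in transit, so I'd write off the other two tubes and get replacements. One cold pack lasts about a day at best, and a box in full sun can get hot enough to damage both the envelope's fusion protein and the cargo. The good aliquot at home clears the batch, and your plasmid control shows that the cells and imaging are broadly fine. Dead virus usually looks perfectly clear.

All three tubes had the same trip, and concentrating or adding more won't restore their activity. If you have spare wells, you could try one at the top dose alongside the replacement, but I wouldn't give it its own plate or use it for data, even if a little signal survives.

Ask for aliquots from the same batch, and have someone carry them over or send them by same-day or overnight courier early in the week. If the stock lives at 4°C, use an insulated box with several chilled packs, with the tubes wrapped in foil inside a leakproof secondary container and kept away from anything frozen. If it lives at minus 80°C, use plenty of dry ice in a vented box, with the tubes sealed in a gas-tight pouch because carbon dioxide can acidify them. Put your mobile number on the box and arrange a handover so that it never sits in the loading bay.

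Seed 293Ts the day before it arrives and repeat your usual dose series, checking cargo and reporter at the same times as before. I'd expect both to come back. If a properly chilled aliquot also fails, then compare the local medium and cells with those from home, starting with a few hours of exposure in PBS containing calcium and magnesium, since medium can affect baculovirus transduction. There's no reason to make a new batch.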